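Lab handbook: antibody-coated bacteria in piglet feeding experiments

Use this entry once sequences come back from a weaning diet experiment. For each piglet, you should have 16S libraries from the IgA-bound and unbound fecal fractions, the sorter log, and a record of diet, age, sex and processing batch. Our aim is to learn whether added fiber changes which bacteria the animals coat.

1. Enter rel_depth = log2(bound reads / unbound reads) in the sample sheet before rarefying. Unequal starting depths can influence coating scores even after totals are equalized.

2. Chart it by diet and batch. If diets hardly overlap, resequence or flag the experiment as confounded, because no regression will untangle them.

3. Rarefy and remove sparse taxa within batches, since dropouts can produce large scores. Using relative abundances plus a pseudocount, calculate index = −(log bound − log unbound) / (log bound + log unbound).

4. Test rel_depth and batch with Euclidean PERMANOVA, then diet, permuting within batches. The depth effect is poorly characterized, so we cannot assume its size or sign in pigs.

5. Model each taxon as index ~ diet + rel_depth + batch + age + sex, accounting for shared pens and litters. This helps keep sequencing differences out of the diet estimate.

6. Control the FDR and bootstrap hits, because we test many taxa with non-normal scores.

7. Save results with and without rel_depth, and compare it with the sorter's cell counts and IgA+ percentages. Fiber might really alter coating and thereby library yield.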